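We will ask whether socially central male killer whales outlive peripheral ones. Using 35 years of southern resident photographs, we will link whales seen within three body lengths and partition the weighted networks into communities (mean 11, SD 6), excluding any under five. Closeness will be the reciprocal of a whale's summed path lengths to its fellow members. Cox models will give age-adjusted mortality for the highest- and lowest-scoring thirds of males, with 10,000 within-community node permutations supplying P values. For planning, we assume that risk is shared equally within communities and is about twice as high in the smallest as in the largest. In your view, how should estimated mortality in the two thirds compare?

Let's write out the score: closeness is one divided by a sum of distances, with one term for every other member. If typical distances are 1, a whale in a community of five scores 1/4, while one in a community of twenty scores 1/19.

Could position outweigh that nearly fivefold gap? Average distances would need to vary comparably, whereas within these small, well-connected groups we might expect roughly twofold differences. Tighter bonds in small communities would probably widen the gap. Our top third will therefore come mostly from small communities, where we have assumed risk is highest, and our bottom third from large ones. Age adjustment won't remove that.

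Do the permutations rescue us? Shuffling within communities preserves the link between size, score and risk, so the null distribution will also centre on a hazard ratio above one. The P value should usually be nonsignificant, correctly, but the estimate stays confounded.

We should thus expect higher mortality in the most "central" third, roughly 1.5 times that of the lowest third and probably short of the full twofold, although position has no effect. To test position, we should rank or standardise closeness within communities and adjust for size, or stratify by community. Under our assumption, the ratio should then be near one.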